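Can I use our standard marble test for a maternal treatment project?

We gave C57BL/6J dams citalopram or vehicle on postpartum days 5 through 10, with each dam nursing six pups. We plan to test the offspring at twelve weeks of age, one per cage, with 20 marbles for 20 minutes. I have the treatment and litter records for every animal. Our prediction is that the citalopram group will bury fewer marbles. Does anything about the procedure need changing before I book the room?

Best answer: Your standard procedure is fine. The design that causes trouble in maternal projects is testing a lactating dam alongside her litter. She will typically cover only a marble or so, which leaves no room to detect a reduction, and you have to take the pups away first. Your test subjects, though, are the twelve-week-old offspring. They are adults tested alone, so you can expect controls to bury a fair share, often around half.

Give each mouse 30 minutes to settle on 5 cm of sawdust, set out the marbles, and after 20 minutes count those at least two-thirds covered. Score blind, and balance sex and testing order across treatments. Measure activity too, so that sluggishness is not mistaken for a specific change in burying.

Because you assigned treatment to the mothers, the litter is your experimental unit. Compare litter means, or fit a mixed model with litter as a random effect. For 80% power, allow about 16 × (SD / expected difference)² litters per group, using the SD of litter means.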